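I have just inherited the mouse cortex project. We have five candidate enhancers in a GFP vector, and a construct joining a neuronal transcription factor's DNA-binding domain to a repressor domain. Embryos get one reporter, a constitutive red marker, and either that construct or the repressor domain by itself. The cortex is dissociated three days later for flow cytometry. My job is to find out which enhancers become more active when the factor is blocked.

What would an irrelevant enhancer do here? I cannot assume it would stay flat. A dominant-negative fusion can push unrelated reporters up two- to fourfold over the repressor alone. Evidence for that size is narrow and comes from retina, so I need my own measurement. Our enhancerless vector will not supply it, since a nearly silent reporter may stay silent either way.

So I need an enhancer from an unrelated cortical cell type, ideally several, in our vector. I must check that it is countable in electroporated cells at harvest, and that our factor controls neither it nor its cell type specifically. It gets both effectors, like every candidate, with about four embryos per group in two independent experiments.

For each reporter I will divide mean percent green among red cells with the fusion by that with the repressor alone. Then I will divide each candidate's fold change by the reference's. A hit needs a significant rise and a quotient clearly above 1 both times. Anything merely keeping pace gets recorded as indistinguishable from background.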